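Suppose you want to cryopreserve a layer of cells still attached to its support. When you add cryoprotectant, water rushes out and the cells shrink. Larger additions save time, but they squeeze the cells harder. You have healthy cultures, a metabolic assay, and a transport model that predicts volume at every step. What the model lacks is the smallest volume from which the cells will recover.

Most of you would shrink them with sucrose, to avoid ionic injury. Yet sucrose can harm adherent endothelial cells more than sodium chloride does at the same nominal osmolality. The tolerance you observe depends on what you dissolved. Sugar alone may make cells look too fragile, and salt alone may promise too much for sugar solutions. So we run the two together.

Start with one isotonic HEPES-buffered saline containing calcium and magnesium. Build both series from 500 to 4000 milliosmoles per kilogram, in steps of 500. At molality m, sucrose contributes about m(1 + 0.095m) osmoles per kilogram, and salt contributes 1.85m to 2.0m, rising with concentration. Reaching 1500 takes roughly 375 grams of sucrose or 38 grams of salt per kilogram of water.

If you mix stocks, weight each osmolality by the mass of water it brings, because a litre of five molal sucrose holds only about half a kilogram. That is an estimate, so use the osmometer.

Next, read every well with resazurin. Expose the series side by side for fifteen minutes, restore isotonic buffer, culture for twenty-four hours, and read again. Divide final signal by initial signal, then by the same ratio for isotonic controls washed identically. That is your yield.

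Fit each solute separately to Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted constants.

Now overlay the curves. Agreement points toward shrinkage. Separation suggests something more, so remeasure the solutions and inspect for detachment. The mechanism is unsettled and findings vary between laboratories, so check which solute is harsher in your own cells.

Finally, choose an osmolality before the harsher curve falls appreciably. If that were 1200, with isotonic at 300, you would keep at least a quarter of the osmotically active volume. Confirm this in the complete protocol, and test swelling and cryoprotectant toxicity separately.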